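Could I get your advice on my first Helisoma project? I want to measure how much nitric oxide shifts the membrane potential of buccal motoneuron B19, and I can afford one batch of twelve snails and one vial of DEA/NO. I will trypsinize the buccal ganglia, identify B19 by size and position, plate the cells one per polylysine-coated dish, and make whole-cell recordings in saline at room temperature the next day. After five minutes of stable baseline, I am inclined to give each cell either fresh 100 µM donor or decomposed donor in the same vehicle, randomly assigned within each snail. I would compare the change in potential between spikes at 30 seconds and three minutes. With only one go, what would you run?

Your decomposed-donor comparison does most of the work here. DEA/NO delivers diethylamine and eventually nitrite along with NO, and its alkaline stock can shift the pH of the saline. Any of these might move the membrane potential, but spent donor in the same vehicle supplies them too, while also accounting for drift and the disturbance of adding solution. Each snail has two B19 cells, so assigning treatments within animals gives you up to twelve pairs before losses.

Trypsin can damage surface proteins, but the cells have overnight to recover and both groups receive it. Polylysine tends to limit outgrowth in plain medium, which helps keep the cells electrically compact. The pipette also dialyzes the cytoplasm and could weaken signaling through soluble guanylyl cyclase. That is a real risk of underestimating the response, although these are large cells and your recordings are short. I would not take on perforated patching with only one batch of animals. Changes in firing can affect the potential between spikes, but measuring it the same way in every trace keeps the comparison interpretable.

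The alkali deserves a little more thought, because it preserves the donor wherever it is present. An aliquot left to age in sodium hydroxide may still release plenty of NO when diluted, making your control active and hiding a true effect. In saline at room temperature, the half-life is roughly a quarter of an hour. NO should therefore be present at both time points, though probably still rising at 30 seconds, and 100 µM describes the donor rather than the NO concentration.

I would run your design as it stands, analyzing the differences within snails. Just make the spent donor by diluting it into saline at recording pH and leaving it exposed to air overnight, while keeping the remaining stock cold and alkaline for dilution immediately before each fresh application.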